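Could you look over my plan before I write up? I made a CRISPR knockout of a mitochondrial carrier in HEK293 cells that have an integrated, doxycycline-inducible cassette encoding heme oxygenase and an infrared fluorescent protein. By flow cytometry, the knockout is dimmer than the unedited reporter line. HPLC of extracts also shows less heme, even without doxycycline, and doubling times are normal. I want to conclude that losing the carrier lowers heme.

First make the same knockout in cells that lack the cassette. Every sample so far encodes an enzyme that destroys heme, and withholding doxycycline may leave some expression. If the knockout responds differently to that drain, it could look depleted even though losing the carrier alone raises heme. HPLC would faithfully confirm the altered level, and growth could stay normal.

Culture both genotypes side by side as induced, uninduced and cassette-free cells, using one serum lot and harvest time. Measure heme chemically, normalize to total protein, and divide knockout by control to get R for each condition. Your claim must rest on the cassette-free R.

Next, estimate log(R with cassette) − log(R without), with a confidence interval from independent cultures. An interval well away from zero means the cassette changes the effect. Blot untreated cells for the introduced oxygenase.

Verify the cassette-free direction by pyridine hemochrome and by porphyrin fluorescence minus an unheated blank, leaving it open if they conflict. The evidence for reversal is limited and bacterial, so your deficit may hold. For now, claim it only for reporter lines.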